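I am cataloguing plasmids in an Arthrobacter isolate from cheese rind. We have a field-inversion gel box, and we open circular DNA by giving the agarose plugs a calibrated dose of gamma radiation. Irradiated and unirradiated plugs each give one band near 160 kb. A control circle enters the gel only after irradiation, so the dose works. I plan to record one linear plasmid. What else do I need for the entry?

For now, record "at least one plasmid of approximately 160 kb, possibly linear; a co-migrating plasmid cannot be excluded." A similarly sized circle could stay in the unirradiated well, then land on your visible band once opened. Your control shows that circles open, but cannot show how many plasmids share that position.

First, sequence the isolate and examine every contig that joins neither the chromosome nor a known plasmid. Test candidate circles by outward PCR and sequence the junctions.

The key experiment is a Southern blot of both lanes with the wells attached. Use a unique probe for each replicon, checked for cross-hybridization. If one probe marks the band in both lanes while another shifts from well to band after irradiation, you have two plasmids there.

Finally, test topology, because some circles migrate unopened. Digest with an enzyme that cuts the plasmid once, far from its putative ends. One full-length fragment indicates a circle, and two shorter fragments indicate a linear molecule. Give an exact count once the validated assembly and gels agree.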